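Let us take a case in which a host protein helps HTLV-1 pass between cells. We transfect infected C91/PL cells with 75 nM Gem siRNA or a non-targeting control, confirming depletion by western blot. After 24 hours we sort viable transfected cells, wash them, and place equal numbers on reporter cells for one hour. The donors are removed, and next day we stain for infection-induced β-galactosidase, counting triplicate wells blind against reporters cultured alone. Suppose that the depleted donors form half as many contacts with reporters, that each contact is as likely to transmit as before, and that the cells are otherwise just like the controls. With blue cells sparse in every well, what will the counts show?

I expect the number of transmissions to be the number of contacts multiplied by the chance that each succeeds. Because blue cells are sparse, few reporters will be hit twice, so saturation should not compress the difference. What I need to check is whether the handling adds another effect.

The siRNA comes first. Could it also lower virus production and so imitate a transfer defect? In an uncharacterized knockdown that would be worth checking by measuring cellular and released p19. Here, though, each contact transmits as well as before and the donors are otherwise unchanged, which excludes a meaningful shortage of virus. Free HTLV-1 is also very poorly infectious, and washing leaves only one hour's release to act, so it should contribute little in either arm.

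Transfection and sorting can stress cells and alter their adhesion. However, the control donors receive the same treatment, and equal numbers of viable cells are loaded afterwards. That could lower both counts, but I see no reason for it to change their ratio.

Then I consider donor removal and staining. A few sticky donors might remain overnight and go on transmitting or fusing with reporters. To erase the difference, they would have to supply much of the signal and be retained independently of contact formation, whereas retention should largely follow the contacts made. Leaky reporter expression or endogenous galactosidase can also give some blue cells, but the reporter-only wells measure that background.

I therefore expect the Gem-depleted donors to give about half as many blue cells as the control donors, after subtracting the reporter-only count. The raw ratio will be somewhat above one half if background is appreciable. For illustration, a background of 10 and a control count of 110 would predict about 60. That reduction reflects fewer contacts, each transmitting with normal efficiency.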